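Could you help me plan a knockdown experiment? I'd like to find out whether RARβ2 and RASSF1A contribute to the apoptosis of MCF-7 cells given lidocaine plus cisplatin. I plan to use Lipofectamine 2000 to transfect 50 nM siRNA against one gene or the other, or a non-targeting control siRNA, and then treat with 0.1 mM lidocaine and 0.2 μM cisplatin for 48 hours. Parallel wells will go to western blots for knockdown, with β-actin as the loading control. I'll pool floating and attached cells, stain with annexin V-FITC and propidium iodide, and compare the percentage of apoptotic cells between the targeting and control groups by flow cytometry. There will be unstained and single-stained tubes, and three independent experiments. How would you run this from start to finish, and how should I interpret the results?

Let's sketch the logic first: if either gene contributes, silencing it should reduce drug-induced apoptosis. Could the siRNAs create a difference themselves? Both genes are largely silenced by methylation in MCF-7, so knockdown should do little at baseline. Sequence-specific toxicity at 50 nM is possible, but a toxic targeting siRNA would raise death, opposite to our prediction. False protection would need the control siRNA to be more toxic by about the size of the effect. That is unlikely for a large effect, and vehicle wells for each siRNA will let us check smaller ones.

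That low expression also affects our blots. A missing band in untreated cells proves nothing, so we assess knockdown in drug-treated wells, where we need a detectable band of the correct isoform in the control.

We seed cells to reach roughly 40% confluence, transfect without antibiotics using equal lipid throughout, and change the medium after four to six hours. At 24 hours, we give each siRNA group either vehicle or 0.1 mM lidocaine plus 0.2 µM cisplatin, prepared in saline rather than DMSO. After 48 hours, we lyse the parallel wells for blotting, aiming for about 70% knockdown or better. For flow, we detach gently, pool with floating cells, wash, stain for 15 minutes in calcium-containing binding buffer and acquire promptly. We compensate with the single stains, keep shrunken cells in the gate, and report annexin-positive cells as PI-negative, PI-positive and total.

We then compare the drug-minus-vehicle increase between siRNAs. A smaller increase with confirmed knockdown supports that gene's contribution, ideally confirmed with a second sequence. No change, given good knockdown and a clear control response, suggests that it is individually dispensable. The approach is sound and tests the response to the combination. Attributing the effect specifically to lidocaine would need single-drug arms.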